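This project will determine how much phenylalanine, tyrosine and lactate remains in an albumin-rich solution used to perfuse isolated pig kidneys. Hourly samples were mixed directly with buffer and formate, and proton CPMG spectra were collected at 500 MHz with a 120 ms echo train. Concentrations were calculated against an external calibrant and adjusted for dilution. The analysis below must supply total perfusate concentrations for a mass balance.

Rapid binding to albumin hides part of each binder's signal, which a mass balance could mistake for uptake. We will estimate the missing part from the accompanying line broadening.

Calibration. The factor 1 + 0.567 × broadening applies to 600 MHz and 80 ms, so we need our own line. At our settings, we will titrate albumin from 0 to 18 g/L into about 6 mM TSP containing formate. We will regress the ratio of protein-free to observed TSP area on shim-corrected broadening.

Calculation. We will fit full widths at half maximum, in Hz, in every spectrum and in albumin-free standards matched for buffer, temperature and apodization. Broadening equals the metabolite's increase over its standard, minus formate's increase, which represents shimming. Each total will be the visible concentration × (slope × broadening + intercept), without separate T₂ adjustment.

Verification. Performance in perfusate is uncertain, so we will compare several estimates with methanol-extracted aliquots. We will exclude unresolved lines and flag factors above about three.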